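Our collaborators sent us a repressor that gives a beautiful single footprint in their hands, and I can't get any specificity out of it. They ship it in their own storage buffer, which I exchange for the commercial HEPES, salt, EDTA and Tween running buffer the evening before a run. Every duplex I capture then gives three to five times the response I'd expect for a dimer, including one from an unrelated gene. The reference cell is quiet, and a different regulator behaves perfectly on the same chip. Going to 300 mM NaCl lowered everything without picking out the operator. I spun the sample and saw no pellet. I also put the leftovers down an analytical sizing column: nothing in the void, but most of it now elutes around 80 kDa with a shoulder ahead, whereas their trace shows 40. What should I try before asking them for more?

Try reducing it, then keep reductant in the running and dilution buffers. That commercial buffer contains none, so my best bet is that the dimers become disulfide-linked overnight. This would explain the 80 kDa peak and its shoulder, and larger assemblies carry more mass and may hold any duplex through several weak contacts, hiding the operator. They needn't be big enough to pellet or reach the void.

First check the sequence for cysteines, as one per monomer can be enough to bridge dimers, and their storage recipe for DTT, TCEP or mercaptoethanol. Run the leftovers and untouched stock on SDS-PAGE with and without reductant, adding 20 mM N-ethylmaleimide to the nonreducing samples before denaturing. Higher bands that are enriched in the leftovers and vanish on reduction would confirm disulfides.

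To rescue it, incubate with 5 to 10 mM DTT for an hour at room temperature, then repeat the sizing run in buffer containing 1 mM fresh DTT or 0.5 mM neutralised TCEP. Collect the 40 kDa peak and use it that day. If you have untouched stock, it is the better starting point: spin-desalt it into reducing buffer just before injection, or simply dilute it into that buffer if it is concentrated enough. Try 10, 100 and 1,000 nM at 150 mM NaCl against the operator and the unrelated duplex, since a low range alone can miss a weak specific site. If oxidation was the problem, the unrelated duplex should go quiet while the operator response approaches your calculated value.

If there are no cysteines or reduction doesn't help, EDTA may have removed a structural metal, especially if this family binds zinc. Use unexchanged stock in EDTA-free buffer with a few micromolar of the appropriate metal. Otherwise, suspect noncovalent association after losing glycerol, salt or a ligand, and restore whatever their recipe includes. Copy their footprinting conditions too, since competitor DNA such as poly(dI-dC) may have hidden nonspecific binding in their hands.

Save a little untouched stock for your own sizing column, run in their buffer. If that also elutes at 80 kDa and resists reduction, ask for a fresh batch, shipped frozen in single-use aliquots with reductant.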